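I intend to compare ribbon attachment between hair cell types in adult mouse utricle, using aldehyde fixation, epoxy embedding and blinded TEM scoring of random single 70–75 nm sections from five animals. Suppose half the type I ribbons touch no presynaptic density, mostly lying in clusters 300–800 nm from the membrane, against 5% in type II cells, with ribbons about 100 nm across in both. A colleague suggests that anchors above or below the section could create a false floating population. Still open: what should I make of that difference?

A 70–75 nm section includes much of a 100 nm ribbon, so it can occasionally catch the ribbon's edge and miss its anchor. Such a ribbon should still lie close to the membrane, within roughly its own diameter. Most of the free type I ribbons are 300–800 nm away, or three to eight diameters. To be anchored, they would need a stretch of membrane hidden just outside the section. That could happen at an occasional fold or grazing cut, but hardly for half of randomly sampled ribbons.

Type II cells provide a check. Their ribbons are the same size and were cut and scored in the same way, so missed anchors should be about as common. Even if their entire 5% were artefact, it would fall far short of 50%.

The difference is real. Type I cells contain a substantial population of clustered ribbons unattached to the presynaptic membrane, whereas nearly all type II ribbons are anchored. Report about 50% versus 5% of ribbon profiles, with the five animals as replicates.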